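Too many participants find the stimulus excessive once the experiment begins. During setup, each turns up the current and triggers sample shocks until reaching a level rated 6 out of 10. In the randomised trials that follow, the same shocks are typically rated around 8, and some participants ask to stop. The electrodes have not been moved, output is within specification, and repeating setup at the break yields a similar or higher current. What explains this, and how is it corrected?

The likeliest explanation is that participants control the shocks during setup. Self-triggered, predictable shocks generally feel weaker than identical ones arriving without warning, which also explains why repeating setup does not lower the current. Don't take a higher setting at the break as a sign that they have habituated to the task, since self-set currents and trial ratings can rise together.

Calibrate under the conditions of the experiment:

1. Have the computer deliver shocks after the same variable delays as in the task, with the current hidden and the participant still able to stop at any time.
2. Start below detection threshold and rise in small steps, obtaining agreement to continue, until ratings reach 5 or 6.
3. Present three or four levels up to that current in random order, three times each, and select the one averaging 6.
4. Run six to eight practice trials, reducing the current by about 10% and rechecking if ratings average 7 or more. Apply the same rule between blocks, in place of repeating the self-adjustment, and log current and mean rating for each block.

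To confirm the cause, compare self-triggered and computer-timed shocks at one moderate current in a few volunteers. If they match, consider build-up from closely spaced shocks, which would make ratings climb within blocks and should ease with gaps of 10 to 15 seconds. If ratings remain high from the first trial, calibrate with the task's threat cues present or lower the target to 4 or 5. Pilot any lower target in the real task, because a small reduction may not be enough.

Check whether the requests to stop need reporting to your ethics committee, and record the procedural change.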